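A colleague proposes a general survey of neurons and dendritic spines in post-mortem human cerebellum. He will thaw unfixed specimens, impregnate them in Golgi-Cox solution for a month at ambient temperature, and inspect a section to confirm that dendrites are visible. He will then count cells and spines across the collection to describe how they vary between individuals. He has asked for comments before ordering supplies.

A quick look would pass a preparation in which most of the stainable neurons are invisible. Some long dendrites do fill at ambient temperature, so his inspection would reassure him, yet he would have only about a fourth of the cells obtainable close to freezing. Adding heat is no cure, because spines all but fail to stain at 37 °C. Breakdown of the thawed tissue by its own enzymes might explain the loss.

The essential revision is to hold the jars in darkness in a bath of melting ice, which outperforms a 4 °C refrigerator. He should use 3 mm slabs in the toxic mixture of 1% mercuric chloride, 1% potassium chromate and 1% potassium dichromate, handled accordingly. It needs replacing on days 1, 8, 15, 22 and 28. Removal should wait until day 30, since an earlier finish shows fewer spines and branches.

He will lose about 15% of maximum visible dendritic reach, which matters little in a counting survey. I would approve the plan with the month spent in ice water.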